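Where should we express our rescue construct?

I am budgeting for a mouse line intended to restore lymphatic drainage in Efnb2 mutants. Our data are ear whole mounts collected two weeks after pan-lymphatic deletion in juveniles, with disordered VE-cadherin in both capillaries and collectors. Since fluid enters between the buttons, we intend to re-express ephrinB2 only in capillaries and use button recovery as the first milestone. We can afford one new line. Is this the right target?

Your images cannot identify the target yet. A capillary-only rescue assumes that the buttons failed because their own cells lost ephrinB2. However, collector disruption is enough to disorder buttons in capillaries with an intact gene, within two weeks and without extra stress. You could restore expression perfectly and still miss your milestone because the collectors remain damaged.

Before ordering the line, do the following.

1. Cross your floxed allele to an existing driver that spares lymphatic capillaries, such as Pdgfb-CreERT2. Verify its pattern with a reporter in the ear at your dosing age.
2. Chart which segments lose Efnb2 and which discharge into injured vessels. Define normal, including your eventual recovery threshold, from equivalent segments in tamoxifen-treated control littermates. Spared mutant capillaries could set that threshold too low.
3. Establish vessel identity from valves, blind tips and location alongside markers. Otherwise, a collector that has gained LYVE1 may be counted as a capillary.
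4. For each animal, tally the shares of linear, thick or reticular, jagged, and discontinuous collector junctions. Judge the naturally discontinuous buttons by their length, spacing and orientation relative to controls.
5. See whether collector deletion reproduces the button defect. If so, your original knockout does not demonstrate a capillary requirement, and the rescue should include collectors. Capillaries might need the gene too, which sparse or capillary-restricted deletion with healthy collectors would test. If similarly damaged collectors leave buttons intact, capillary rescue becomes a better bet for your milestone, though drainage may still need collector repair.
6. Check that the disordered capillaries really are unrecombined, that their changes follow the collector damage, and that an injected tracer drains poorly.

Use this pilot to size the rescue experiment. The indirect effect has only been pictured in juvenile ears, so its magnitude is unknown and impaired flow is unconfirmed as its cause. Adult induction or milder collector damage may give a different outcome.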